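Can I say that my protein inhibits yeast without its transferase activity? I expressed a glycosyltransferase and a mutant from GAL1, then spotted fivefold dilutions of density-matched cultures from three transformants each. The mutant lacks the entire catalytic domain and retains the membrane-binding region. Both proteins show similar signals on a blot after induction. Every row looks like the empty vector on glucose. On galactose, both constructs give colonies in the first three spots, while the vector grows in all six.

Your mutant has no catalytic domain at all, so it cannot be transferring sugar, however much of it the cells make. You can read the plates in the ordinary way.

Matching inhibition on galactose can mislead when a potent enzyme is compared with a point mutant that keeps a little activity. Strong induction may then push both past the level that stops growth, leaving the difference visible only under the slight expression on glucose. A complete domain deletion leaves no activity to amplify. Your glucose rows also show no sign of inhibition before induction.

Use glucose to confirm comparable spotting, and score galactose against the vector. Each construct loses three fivefold steps, which is roughly 125-fold. Show both plates with the blot, and report that the remaining region is sufficient to inhibit growth when overexpressed, so catalysis is not required for this phenotype. Keep the claim to overexpression in yeast, since the assay does not address what the enzyme does at its native level.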